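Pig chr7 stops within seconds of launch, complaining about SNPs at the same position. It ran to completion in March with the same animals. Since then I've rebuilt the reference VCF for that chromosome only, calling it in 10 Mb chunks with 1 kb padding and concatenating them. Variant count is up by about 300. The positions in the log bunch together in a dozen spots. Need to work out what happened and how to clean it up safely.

The padding almost certainly caused this. Variants in the overlaps were called in both neighboring chunks, and concatenation kept both copies. Pig chr7 is about 122 Mb, so 10 Mb chunks give twelve joins, matching your dozen spots.

To confirm, run `bcftools query -f '%POS\n' chr7.vcf.gz | sort -n | uniq -d`. You should see about 300 positions, all within 1 kb of a chunk boundary.

Keep the current file, then trim each chunk to its unpadded interval, for example `bcftools view -t 7:10000001-20000000 -Oz -o core02.vcf.gz chunk02.vcf.gz`, using your contig name. Use -t because it selects by start position, so an indel spanning a join is kept only once. Concatenate the trimmed chunks in order and index. This is safer than simply removing duplicates, since the two calls can disagree and you might keep the poorer one from a chunk's edge.

If the chunks are gone, sort the VCF, run `bcftools norm -d exact`, and drop any positions that still conflict.

Either way, reapply March's filters and repeat the duplicate check, since split multiallelic sites also share positions. It should return nothing, and the variant count should be close to March's. Then regenerate the map and genotype files together so their columns stay aligned.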